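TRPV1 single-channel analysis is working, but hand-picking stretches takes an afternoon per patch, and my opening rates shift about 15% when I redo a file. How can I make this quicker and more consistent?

Replace hand-picking with fixed selection rules and run them as a batch script. The 15% shift probably comes from where you cut, because opening rates depend heavily on how many long closures you include.

I'd set it up like this:

- Analyse a fixed window, such as 60 to 120 seconds starting once solution exchange is complete. Consistent timing matters because TRPV1 activity drifts, particularly with calcium present.
- Exclude only defined faults, such as perfusion artefacts, baseline jumps or closed-level noise above 1.5 times its usual value. Never join dwells across a gap. Reserve patches with double openings for NPo.
- Idealize everything with the same settings. Half-amplitude detection with a 2 kHz Gaussian filter and a dead time around 0.15 ms is a reasonable start, but keep your current settings if they work. Segmental k-means in QuB is a good alternative for noisier records.
- If you want rates within bursts or clusters, let a critical closed time define them. Fit the closed-time distribution and choose the cutoff that equalizes misclassification between the relevant components. Use the same rule for every condition, and report overall open probability too, so effects on long closures aren't lost.
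- Save the settings, exclusions and an idealization overlay for each file. Your job then becomes a few minutes of review, ideally blind to condition.

Before scripting, compare your two passes through one file. If the opening counts are similar but total closed time differs, stretch boundaries are responsible. If the counts differ within the same stretch, fix baseline tracking and threshold placement first.

Tune the rules on three to five files, including a poor one, then freeze them and rerun everything. Halve and double the critical time to check that your conclusion survives. If it doesn't, fit the whole record with a model containing a long closed state, which removes the need for a cutoff.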